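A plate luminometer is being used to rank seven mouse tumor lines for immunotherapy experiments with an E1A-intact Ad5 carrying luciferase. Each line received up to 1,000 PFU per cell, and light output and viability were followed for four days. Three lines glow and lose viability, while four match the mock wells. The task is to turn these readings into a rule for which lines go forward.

A luminescence cutoff would label four lines uninfected without having measured entry. Consider how the signal arises. Virus must enter, deliver its genome and express enough luciferase to detect, so:

P(light) = P(entry) × P(detectable reporter, given entry).

The product approaches zero when either factor does. In mouse cells, infection can stall after early gene expression, making the second factor tiny. Hexon and lysis lie beyond that stall, so their absence cannot separate the explanations. E1A precedes it and can.

The rule follows. Infect at 0, 10, 100 and 1,000 PFU per cell and blot for E1A at 24 and 48 hours, including a permissive human line and an immediately washed carryover control. Keep every line making new E1A. Drop only those negative at the top dose while the human control works.

Dark, surviving cells may still raise MHC I and CD80 and form tumors that respond to treatment. That evidence rests on one line and backbone, so stain for both markers and confirm efficacy in immunocompetent mice.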